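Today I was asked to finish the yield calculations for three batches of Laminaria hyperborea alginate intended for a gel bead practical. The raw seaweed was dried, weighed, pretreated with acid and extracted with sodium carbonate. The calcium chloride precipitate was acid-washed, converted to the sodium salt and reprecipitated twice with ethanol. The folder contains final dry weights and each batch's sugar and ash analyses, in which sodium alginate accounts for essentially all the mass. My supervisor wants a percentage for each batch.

A rushed calculation would count fucoidan and salts as alginate if these were unexamined calcium pellets from a very dilute acid or alkali extract. Those conditions release little alginate, yet a solid still forms, and its weight can give a yield several times too large.

That does not describe my material. Acid pretreatment followed by carbonate brings alginate out of the cell wall, and the product was then reprecipitated. What settles the matter is that the composition of every batch has already been measured, and sodium alginate makes up essentially all of it. The balance is therefore measuring the substance I have been asked about, and I have no reason to order more analyses.

I'll use the ordinary calculation: yield (%) = 100 × dry product mass ÷ dry starting seaweed mass. The seaweed was weighed before pretreatment, so I'll head the column "Purified sodium alginate, % of raw dry seaweed". My supervisor can have the three values today, with the existing analyses attached.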